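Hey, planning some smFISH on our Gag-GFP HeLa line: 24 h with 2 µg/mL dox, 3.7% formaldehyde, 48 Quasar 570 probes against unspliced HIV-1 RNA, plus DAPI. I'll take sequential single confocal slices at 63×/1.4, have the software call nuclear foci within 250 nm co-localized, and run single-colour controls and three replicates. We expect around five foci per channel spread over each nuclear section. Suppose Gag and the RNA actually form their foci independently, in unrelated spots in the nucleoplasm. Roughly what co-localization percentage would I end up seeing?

My first question is whether 250 nm is generous enough to pair up unrelated foci by chance. Each RNA focus has a target area of π × (0.25 µm)², or about 0.2 µm², so five cover about 1 µm². A mid-nuclear HeLa section is roughly 100 to 200 µm². A randomly placed Gag focus therefore has about a 0.5 to 1% chance of landing in one of those targets. The slice's thickness is already accounted for, because the five foci are the ones visible within it.

That calculation compares your nucleus with a uniform disc, so I should ask how they differ. Both kinds of foci probably avoid nucleoli and dense chromatin, and that shared exclusion raises overlap instead of cancelling out. But removing a third of the area only takes me to roughly 0.75 to 1.5%. To reach even 10%, I'd need both sets confined to about 10 µm², or ten to twenty times as many detected foci. Neither fits five foci spread across the section.

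I also wonder whether one object could appear in both channels, which would create pairs regardless of density. GFP and Quasar 570 separate well with sequential acquisition, and your single-colour controls would reveal bleed-through at the same settings, so I expect little from that. A small chromatic offset can lose real pairs, but for independent positions it moves as many into range as out of it.

So I'd expect about 1% of Gag foci to be called co-localized with RNA, plausibly 0.5 to 2%, and about the same in the other direction. That is roughly one chance pair per 20 to 30 nuclear sections, with most nuclei showing none. If you report the percentage of nuclei containing any pair instead, the same background would read as roughly 3 to 5%.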